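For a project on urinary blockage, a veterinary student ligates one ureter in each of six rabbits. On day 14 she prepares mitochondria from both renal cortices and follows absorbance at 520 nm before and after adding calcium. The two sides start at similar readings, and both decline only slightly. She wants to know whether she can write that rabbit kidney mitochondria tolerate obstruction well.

A comparison between an animal's two kidneys cancels any change they share, and the unobstructed kidney can itself be impaired.

**1. Do her readings show tolerance?**

No. The open kidney filters more and receives the same circulating signals, so both preparations could be abnormal. Already swollen mitochondria may also respond little to calcium. She can report only that she detected no difference between sides and cannot distinguish no effect from a bilateral one.

**2. What experiment would separate those explanations?**

She needs new ligated rabbits with concurrent sham-operated controls, assayed together at equal protein concentration. She should estimate obstructed minus sham, contralateral minus sham and the paired difference, each with a confidence interval, for both initial absorbance and (initial − final)/initial. EGTA and cyclosporin A controls help check whether low absorbance reflects permeability transition, since purity also affects scattering.

**3. When may she call the open kidney normal?**

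She may do so only for endpoints whose interval against sham excludes a meaningful difference. The warning rests on limited mouse evidence, so rabbits need their own check.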